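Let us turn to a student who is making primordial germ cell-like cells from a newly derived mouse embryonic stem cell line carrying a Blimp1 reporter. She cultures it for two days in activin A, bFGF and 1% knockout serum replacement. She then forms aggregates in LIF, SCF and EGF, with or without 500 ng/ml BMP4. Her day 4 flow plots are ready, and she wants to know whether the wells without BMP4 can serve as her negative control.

They can, and I want you to see what settles it. Whenever someone calls a well BMP4-free, ask what the cells were sitting in the day before.

If preinduction combined BMP4 with a WNT agonist, the cells may already have received all the added BMP they need. In some lines treated that way, a further dose lowers germ cell induction. Zero then becomes a candidate recipe, and calling it background could hide the best population on the plate.

Now read her first medium again. It contains activin A, bFGF and serum replacement. That produces epiblast-like cells, which are ready to respond to BMP4 but have not been given any. The aggregate medium supplies their inducing signal, so leaving it out makes a sound negative control.

She should therefore carry on in the ordinary way. She keeps 500 ng/ml, checks autofluorescence with reporter-free cells, and applies the same gate to both sets of aggregates. She reports the positive percentage and the positive cells per aggregate, and confirms identity by testing sorted cells for Prdm14, Tfap2c and Nanos3.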